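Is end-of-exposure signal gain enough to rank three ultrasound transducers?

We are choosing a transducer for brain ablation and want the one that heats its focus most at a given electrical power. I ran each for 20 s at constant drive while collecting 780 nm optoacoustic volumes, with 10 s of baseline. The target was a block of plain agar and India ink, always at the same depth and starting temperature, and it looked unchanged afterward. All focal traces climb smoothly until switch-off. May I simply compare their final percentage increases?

Yes, that comparison suits these data. Final gain becomes misleading when the target coagulates. In brain near 780 nm, the extra scattering probably keeps light from the core, whose signal can drop in mid-exposure and finish below that of its surroundings. One then looks for interrupted heating curves in shells around the focus. Not every lab finds that pattern, so compare it with histology when you move to tissue.

Plain agar with ink does not coagulate as tissue does. Its absorption and light distribution stay essentially constant, leaving the temperature dependence of the Grüneisen parameter to drive the change. Your smooth climbs agree with that.

For each run, calculate (S − B)/B, where B is the baseline median and S is the mean of the last few frames before switch-off. Average over an equally sized small region at each focus, and rank the transducers by that value. Repeat with full cooling between runs to see whether the differences exceed the scatter. The largest gain identifies the strongest focal heating in this gel.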